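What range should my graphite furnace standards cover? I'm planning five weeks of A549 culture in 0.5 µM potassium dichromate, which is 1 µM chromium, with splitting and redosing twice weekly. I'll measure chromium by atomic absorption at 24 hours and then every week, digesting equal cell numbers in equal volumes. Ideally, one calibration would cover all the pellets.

Most people would start at the day-one signal and build upward, but your weekly samples would fall below that curve. Under these conditions, intracellular chromium settles by week one at around a third of the 24-hour level, perhaps owing to denser cultures and dilution as cells divide.

Pilot the 24-hour, week-one and week-two digests with untreated controls, and check that the chronic ones clear your quantification limit. Then prepare a blank and standards from roughly a tenth of the day-one digest concentration to just above it, with several around your measured chronic value.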